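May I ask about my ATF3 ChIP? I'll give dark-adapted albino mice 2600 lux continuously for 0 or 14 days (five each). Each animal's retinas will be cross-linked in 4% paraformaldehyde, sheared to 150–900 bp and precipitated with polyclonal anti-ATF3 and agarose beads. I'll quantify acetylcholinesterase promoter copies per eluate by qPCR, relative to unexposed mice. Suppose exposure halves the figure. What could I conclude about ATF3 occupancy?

Copies per eluate depend on how much chromatin goes in as well as on the fraction bound by ATF3. That matters here because 14 days of continuous 2600 lux should destroy many, possibly most, photoreceptors in albino mice, and these make up roughly three quarters of retinal cells. Losing two thirds of them would halve the DNA per retina, enough to explain your whole result.

You might hope that the signal comes only from surviving inner retinal cells, but nothing here establishes that. Nonspecific carryover on antibody and agarose also scales with chromatin input, and could be much of the signal, especially in unexposed retina, where ATF3 is low and heavy fixation may mask epitopes.

You could therefore conclude only that you recovered half as many promoter copies. Occupancy per surviving cell could be lower, unchanged or higher. Save an input aliquot from each animal, precipitate equal amounts of chromatin, and report percent input alongside IgG and an unbound locus. Even then, you will be comparing different cell mixtures, so check outer nuclear layer thickness and add an early time point before cell loss, or use sorted nuclei.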